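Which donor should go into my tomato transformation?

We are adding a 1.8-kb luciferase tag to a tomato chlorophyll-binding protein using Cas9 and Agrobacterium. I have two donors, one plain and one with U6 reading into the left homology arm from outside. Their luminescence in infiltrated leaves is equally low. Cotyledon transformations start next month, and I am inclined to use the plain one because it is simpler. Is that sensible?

Make one more donor first, with U6 outside the right arm and antisense to the tag. Your tie only describes the left-end, forward arrangement. The opposite arrangement can work several times better, even with a tag this long, whereas a plain donor may produce no stable knock-ins.

Compare all three with unchanged Cas9 and guides, normalizing luminescence at two days to the plain donor across three or more independent infiltrations. Transform with the strongest. If you cannot screen, choose right-end reverse, bearing in mind that it is not established as best at every locus.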